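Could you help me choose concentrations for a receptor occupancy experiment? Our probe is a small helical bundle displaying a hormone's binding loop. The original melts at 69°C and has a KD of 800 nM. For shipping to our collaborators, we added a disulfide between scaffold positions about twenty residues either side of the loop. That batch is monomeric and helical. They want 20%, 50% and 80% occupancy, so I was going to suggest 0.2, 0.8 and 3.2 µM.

Your disulfide ties the far ends of the loop-bearing helices, yet your KD comes from the untied protein. Such a link may realign the loop and tighten binding tenfold or more, even in a stable scaffold. A tenfold gain would turn your intended 20% occupancy into about 70%. How often this happens is unknown, so measure both proteins together over a broad range, allowing for slower dissociation. Include any loop-adjacent variants, without presuming they bind best. Then calculate free probe concentration as KD × occupancy / (1 − occupancy), using the shipped variant's own KD.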